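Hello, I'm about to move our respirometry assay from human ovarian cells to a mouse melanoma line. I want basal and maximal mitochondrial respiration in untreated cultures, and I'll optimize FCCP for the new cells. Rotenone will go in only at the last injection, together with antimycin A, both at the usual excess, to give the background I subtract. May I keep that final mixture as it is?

Yes. A complex I inhibitor needs line-specific titration and a knockout test when it is the treatment whose effects you attribute to complete, selective blockade. Your rotenone only helps define non-mitochondrial oxygen consumption, and antimycin A blocks the chain downstream at complex III regardless of rotenone sensitivity.

Record baseline, add oligomycin and your optimized FCCP, then inject the mixture and let the trace settle. Subtract that final rate from the baseline and peak FCCP rates, and normalize to cell number. Keep the standard mixture and go ahead.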